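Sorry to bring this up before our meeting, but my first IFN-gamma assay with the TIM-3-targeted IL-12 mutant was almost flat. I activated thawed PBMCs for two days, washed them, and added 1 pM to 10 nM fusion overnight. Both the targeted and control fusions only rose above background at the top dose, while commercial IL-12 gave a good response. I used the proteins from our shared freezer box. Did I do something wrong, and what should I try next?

Nothing you describe sounds like a mistake. Commercial IL-12 worked, so your cells and readout are functional, and a weakened, untargeted mutant may well act only at 10 nM. What's missing is the targeting boost, and my best guess is that too few responding cells had enough TIM-3. On T cells, it is often modest at day two and higher after several more days.

First, stain for TIM-3 at days two, four and six of CD3/CD28 activation, gating CD4, CD8 and NK cells separately. Check binding of the fusion too, using an antibody to its tag or Fc. Low TIM-3 means you need longer activation or restimulation, while good TIM-3 without fusion binding points to the protein.

That is the second possibility, since shared stocks can be repeatedly thawed or mislabeled. Ask for an untouched aliquot of a batch known to work, and confirm its concentration, which mutation it carries and that it recognizes human TIM-3. The third is that overnight exposure was too short for such a weak mutant.

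For the repeat, use cells when TIM-3 is high, wash them, and rest them for a few hours. Plate 100,000 per well and titrate both fusions from 1 pM to 100 nM, freshly diluted in complete medium. Collect supernatant at 24 and 48 hours. Include medium alone, a full commercial IL-12 curve, and the targeted fusion with excess parent TIM-3 antibody, which should remove any real boost. If signals remain small, about 1 ng/mL IL-18 amplifies IFN-gamma, but needs its own background control.

If the fusion binds well and the curves still overlap, measure pSTAT4 after 30 to 60 minutes in TIM-3-high versus TIM-3-low cells, using a noncompeting staining antibody. No advantage there suggests a design problem. A weak mutant that still binds cells, as p35 mutants can, may gain little from targeting, probably because it is already anchored through IL-12Rβ1. Check by comparing binding of the control fusion and similarly tagged wild-type IL-12 on activated T cells. If they bind alike, try a p40 mutant that binds cells poorly but still signals at high doses. If binding is already much reduced, suspect excessive attenuation or poor geometry, and try a milder mutant or another linker.

Bring the curves and this plan to the meeting. There's no need to apologize, as your positive control made this a useful first experiment.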